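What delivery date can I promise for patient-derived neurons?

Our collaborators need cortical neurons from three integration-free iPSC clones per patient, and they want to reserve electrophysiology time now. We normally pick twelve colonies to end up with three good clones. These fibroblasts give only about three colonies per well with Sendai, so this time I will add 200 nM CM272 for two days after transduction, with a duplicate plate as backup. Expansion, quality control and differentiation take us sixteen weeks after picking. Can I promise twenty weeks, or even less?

Do not promise any date on that protocol, because you may have nothing to pick. CM272 added after Sendai can prevent colony formation entirely, and your duplicate plate would fail for the same reason. You could lose a month before finding out.

Sendai provides the factors only while its RNA keeps replicating. CM272 turns on antiviral interferon response genes in fibroblasts, which probably shuts that process down. The drug's useful effect on chromatin is worthless once the factors are gone. There is not much evidence yet, and the interferon link has not been proved, but I would schedule as follows.

1. Take CM272 out of the Sendai run. Moving it to a pretreatment is no assurance, because washout is untested and the antiviral genes are already on after 48 hours.

2. Plate according to your drug-free yield. Twelve colonies at three per well means four wells per patient, and six would give you some slack.

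3. Allow about thirty days to picking, then your sixteen weeks. That comes to just over twenty weeks, before your normal contingency. Even where CM272 works, it does not make colonies appear sooner.

4. If you cannot get enough colonies that way, change to episomal plasmids, which suit your integration requirement and do benefit from the drug. Treat after transfection, starting at 200 nM for 48 hours. Confirm that H3K9me2 falls relative to total H3 and that the cells keep dividing. Add setup time before quoting a date.

5. If you want to check your original idea, use leftover cells. Assay OAS1, MX1 and MX2 after treatment, and run three drug wells against three vehicle wells. Track viability and Sendai RNA over the first week. Healthy cells that lose vector RNA suggest an antiviral effect. Compare colonies per cell seeded around day 30.

Confirm the recording slot once the production wells have colonies, and count nothing from that pilot toward the delivery.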